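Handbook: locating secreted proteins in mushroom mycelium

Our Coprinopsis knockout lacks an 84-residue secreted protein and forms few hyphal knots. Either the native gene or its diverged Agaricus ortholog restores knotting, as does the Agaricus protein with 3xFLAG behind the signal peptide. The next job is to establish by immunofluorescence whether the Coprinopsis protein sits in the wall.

1. Assume the matching Coprinopsis fusion could be completely inactive, because interchangeable orthologs need not tolerate the same tag.
2. Build shorter-tag and alternative-position versions alongside it, since extra transformants cannot save a dead construct.
3. Count knots against wild type, knockout and untagged complement before scaling up. Inactive fusions can still localize correctly.
4. Maintain the working Agaricus fusion. If native fusions fail, image it as a declared surrogate.
5. Confirm the untagged native protein's location by fractionation and western blotting, including compartment markers and a rupture control, because surrogate evidence is indirect.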